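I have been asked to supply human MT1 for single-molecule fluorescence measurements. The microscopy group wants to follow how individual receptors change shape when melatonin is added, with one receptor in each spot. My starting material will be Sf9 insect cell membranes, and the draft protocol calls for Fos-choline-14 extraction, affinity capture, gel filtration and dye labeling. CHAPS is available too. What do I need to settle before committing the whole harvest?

I should try Fos-choline-14 with 0.1% CHAPS first, and test it on a small portion against no CHAPS and high CHAPS. When MT1 comes from Pichia, Fos-choline-14 alone yields monomers that cannot bind, whereas that small addition yields monomers that can. A CHAPS-heavy mixture produces oligomers or aggregates. Here, inactive monomers would make lovely spots that ignore melatonin, and oligomers would put several receptors in each spot.

I can't assume Sf9 material will follow suit, so I'll divide one membrane batch three ways. Each portion gets 0.25% Fos-choline-14 for extraction, with 0, 0.1% or 1% CHAPS. The corresponding column buffers get 0.1% Fos-choline-14 with 0, 0.1% or 0.5% CHAPS. Cholesteryl hemisuccinate goes in everywhere, at a tenth of the detergent weight.

I'll record the gel filtration profiles and count binding sites in each monomer fraction. Even the good Pichia preparation is only around a tenth active by filtration assay, so the microscopists will need my active fraction. I'll label protein from the condition richest in active monomer, or move to other detergents if all three fail.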